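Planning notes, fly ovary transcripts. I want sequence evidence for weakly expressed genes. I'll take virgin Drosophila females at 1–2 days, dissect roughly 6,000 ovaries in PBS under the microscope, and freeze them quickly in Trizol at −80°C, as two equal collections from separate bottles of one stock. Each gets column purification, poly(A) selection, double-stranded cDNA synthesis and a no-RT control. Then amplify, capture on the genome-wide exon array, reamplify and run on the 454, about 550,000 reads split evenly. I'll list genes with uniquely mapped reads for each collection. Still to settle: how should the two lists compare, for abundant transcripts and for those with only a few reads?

I first wonder whether exon capture suits cDNA. It was developed for genomic DNA, where targets are roughly equimolar, whereas transcripts span orders of magnitude. Abundant ones may saturate their probes, compressing counts, but that favours rare transcripts and should affect both collections similarly. After two amplifications, however, several reads may represent one molecule, so I would collapse duplicates.

Could stray hindgut supply apparently rare transcripts? Ovaries are readily separated, so occasional scraps among thousands should contribute very little RNA. They might add a few strongly expressed gut genes, but reshaping the lists would take substantial, repeated carryover.

That leaves sampling, with about 275,000 reads per collection. A gene averaging one independent read is missed roughly 37% of the time, one averaging three about 5%, and one averaging ten almost never. Pooling so many ovaries smooths variation between flies but cannot remove this limit.

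I therefore expect nearly identical lists for abundant transcripts and only partial overlap for those with a few reads, with many one- or two-read genes appearing in just one collection. I would report the combined list, mark genes found in both as better supported, and not interpret absence from one as a difference in expression.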